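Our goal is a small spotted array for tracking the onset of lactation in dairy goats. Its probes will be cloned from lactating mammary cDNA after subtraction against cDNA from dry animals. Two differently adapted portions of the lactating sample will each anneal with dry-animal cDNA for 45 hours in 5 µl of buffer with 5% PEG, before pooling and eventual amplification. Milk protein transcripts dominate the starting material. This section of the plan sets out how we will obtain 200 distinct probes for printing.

Probe selection requires an amplifiable library, so the pooled reaction will be adjusted to 15% PEG. The long incubation helps keep milk protein cDNAs from filling the array, but it also leaves very few single strands to form the two-adapter hybrids from which every probe descends. At an unchanged 5%, we could have nothing to clone, even with extra driver or PCR cycles.

We will calculate the addition as V × (target − current)/(stock − target), where V is the pooled volume. Our 10 µl therefore needs 2.5 µl of 55% stock. The pool will remain at 68 °C for 24 hours, without renewed denaturation, before dilution, end filling and nested suppression PCR.

Because these conditions have a narrow evidence base, a pilot will compare shorter and longer first incubations at both final PEG levels. Cloning will begin once product forms reliably and quantitative PCR shows a spiked tester-only marker rising against shared transcripts. We will then sequence clones, discard duplicates, and print those confirmed as differential by dot blot. Modestly induced genes may be underrepresented.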